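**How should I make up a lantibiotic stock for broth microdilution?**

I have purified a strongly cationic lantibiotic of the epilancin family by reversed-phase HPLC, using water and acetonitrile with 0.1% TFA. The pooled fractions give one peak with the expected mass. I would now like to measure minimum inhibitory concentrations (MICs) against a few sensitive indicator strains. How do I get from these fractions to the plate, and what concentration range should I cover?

Most people would freeze-dry the fractions and add water, but that can make an epilancin look much less potent than it is. Drying removes free TFA, while trifluoroacetate stays paired with the basic residues, however often you redry from water. Even when it is too dilute to affect bacteria directly, it can lower the peptide's apparent activity. Correcting for its weight does not solve this.

Convert the peptide to its chloride salt first. HCl turns trifluoroacetate into volatile TFA, which leaves under vacuum.

1. Add enough water for the fractions to freeze well, then lyophilize them. Set a little solid aside.
2. Dissolve the rest in 2 mM HCl. Much stronger acid can damage dehydroamino acids. One equivalent, in mL, is µmol of peptide × number of basic groups ÷ 2. For a 3 kDa peptide with eight basic groups, 3 mL per mg supplies about two equivalents.
3. Freeze in liquid nitrogen and lyophilize overnight to dryness.
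4. **Repeat the acid addition and drying for at least three rounds in total.** Budget four to five days overall, and treat every batch alike.
5. Only then dissolve the solid in sterile water. Measure the concentration at this point, since the salt mass has changed and some peptide will be lost.
6. Confirm the intact mass. To show that trifluoroacetate is gone, you also need fluorine NMR or ion chromatography.
7. Prepare twofold dilutions, with final concentrations from 20 to 0.01 µM.

For reference, exchanged epilancin 15X should have an MIC near 0.16 µM against *Staphylococcus carnosus* in brain-heart infusion broth (10⁵ CFU/mL, 37 °C, 18 hours).

The evidence is limited to 15X, and neither the exact size of the benefit nor its mechanism is established. Check yours against the solid you set aside, in replicate at equal molarity. A single twofold difference is ordinary assay variation.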